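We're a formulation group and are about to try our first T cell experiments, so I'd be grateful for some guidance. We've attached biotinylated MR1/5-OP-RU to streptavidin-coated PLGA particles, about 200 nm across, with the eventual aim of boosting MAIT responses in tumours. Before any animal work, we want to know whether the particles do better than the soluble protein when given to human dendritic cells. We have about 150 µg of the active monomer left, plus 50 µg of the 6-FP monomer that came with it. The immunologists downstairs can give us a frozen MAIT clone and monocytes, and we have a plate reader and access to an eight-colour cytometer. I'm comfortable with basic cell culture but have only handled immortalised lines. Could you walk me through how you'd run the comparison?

I'd titrate both forms at matched MR1 doses on dendritic cells (DCs), add the clone and measure IFN-γ by ELISA.

Culture monocytes for five or six days in RPMI with 10% serum, GM-CSF (50 to 100 ng/ml) and IL-4 (20 to 50 ng/ml), feeding on day three. They won't multiply, and the floating cells are your DCs. Ask your neighbours to help thaw the clone, and rest it overnight.

Measure particle loading from the unbound protein, and wash well. Plate 20,000 DCs per round-bottom well with nine tenfold dilutions from 100 nM MR1, in triplicate, since responses with DCs can be half-maximal below 1 pM. After two to four hours, add 20,000 MAIT cells, making 200 µl, and collect supernatants 18 to 24 hours later. Each curve uses about 4 µg, so aliquot your monomer at −80 °C and keep free ligand out of the comparison initially, as it degrades quickly.

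Include untreated cocultures as background, streptavidin-only particles, both 6-FP forms across the same doses, and PHA as a positive control. Soluble MR1/6-FP can stimulate at high doses with DCs, so check whether either form does, and compare formulations where both controls stay at background. Also test particles on the clone without DCs, since clustered MR1 can stimulate it directly. Soluble tetramer shows whether clustering alone explains any advantage.

Pilot with one donor, then compare EC50s across at least three. Check the particles for endotoxin first. If ELISA signals are weak, use the cytometer for viability, CD3, CD69 and CD137.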